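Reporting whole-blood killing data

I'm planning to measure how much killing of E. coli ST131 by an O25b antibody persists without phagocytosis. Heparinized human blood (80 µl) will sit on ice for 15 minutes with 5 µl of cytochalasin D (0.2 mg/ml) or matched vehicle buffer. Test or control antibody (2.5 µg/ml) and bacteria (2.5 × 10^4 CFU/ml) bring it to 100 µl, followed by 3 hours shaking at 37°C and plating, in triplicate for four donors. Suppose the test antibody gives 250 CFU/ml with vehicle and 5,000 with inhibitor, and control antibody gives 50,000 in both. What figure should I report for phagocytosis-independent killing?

Let's follow a neutrophil through the tube. It spends 15 minutes on ice with cytochalasin D, then warms up in a final 10 µg/ml, or roughly 20 µM. Could it swallow bacteria before the block takes hold? The drug crosses membranes readily, acts quickly and is never washed out, while the cold itself prevents uptake. At this ample dose, little phagocytosis should escape.

Could the drug instead kill that cell or change complement activity? Over three hours it mainly disables actin remodelling, and it has no expected direct action on complement proteins. It can enhance degranulation, but that would have to produce a tenfold, antibody-specific loss of bacteria to explain our result. With control antibody at 50,000 CFU/ml in both conditions, we see no sign of a general change in killing or growth.

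Now let's follow a bacterium. It warms up, binds antibody and faces active complement, while any survivors can divide. Could antibody just clump it into fewer colonies? At about 25,000 cells per ml, bacteria seldom meet, so tenfold clumping is unlikely. Growth does affect our denominator, though. Taking the stated inoculum as the final concentration, the controls have doubled, so we should compare with the matched three-hour control. The treated count is also 80% below input, which supports real killing.

We should report 90% phagocytosis-independent killing relative to control antibody, calculated as 1 − 5,000/50,000. That is a 1.0-log reduction, compared with 99.5%, or 2.3 logs, with vehicle. We calculate it for each donor and describe it as the net reduction that persists when phagocytosis is blocked. It does not mean that phagocytes normally do only a tenth of the work, because both mechanisms can act on the same bacteria.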